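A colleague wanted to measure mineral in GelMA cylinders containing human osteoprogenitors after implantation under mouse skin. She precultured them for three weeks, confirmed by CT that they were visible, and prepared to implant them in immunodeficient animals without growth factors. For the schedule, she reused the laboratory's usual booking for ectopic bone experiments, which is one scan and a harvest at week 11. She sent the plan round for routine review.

The harvest is probably too late. Week 11 suits implants given BMP-2, which form lasting bone, so she should check whether the usual booking assumed it. Without such a factor, her cylinders may lose their mineral after roughly five weeks, however clear they looked before surgery.

She should scan at weeks 1, 2 and 3 and harvest by the third scan, or add BMP-2 at implantation and keep her booking. Because the resorption timing is poorly established, a few animals scanned weekly through week 5 should confirm her endpoint.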